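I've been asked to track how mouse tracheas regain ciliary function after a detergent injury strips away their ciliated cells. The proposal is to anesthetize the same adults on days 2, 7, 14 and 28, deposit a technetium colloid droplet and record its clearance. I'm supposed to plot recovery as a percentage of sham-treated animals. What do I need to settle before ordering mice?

My first concern is where this curve starts. A breathing mouse without ciliated cells can still clear at about half the normal rate, so I could report substantial recovery before any cilia return. That clearance also changes with breathing rate and posture. I can't subtract day 2 as a fixed baseline, because breathing adds little once cilia work and I would understate the recovered transport.

Since this masking isn't consistent from lab to lab, I'll first compare sham and freshly stripped mice, breathing and euthanized. If stripped mice scarcely clear alive, repeated live imaging can stay.

If their clearance disappears only after death while shams keep most of theirs, or I can't fit in the pilot, I'll make the assay terminal. I'll give a ketamine/xylazine overdose, keep the body at 37°C, immediately deposit 150 nL near the bifurcation and start imaging within about 30 seconds. Recovery will be the five-minute clearance slope relative to euthanized shams. I'll budget for separate injured and sham cohorts at each time point.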